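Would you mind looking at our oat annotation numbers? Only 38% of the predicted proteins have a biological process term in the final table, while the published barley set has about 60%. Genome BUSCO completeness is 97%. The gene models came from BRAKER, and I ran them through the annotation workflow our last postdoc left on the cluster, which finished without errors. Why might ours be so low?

My best bet is that the inherited workflow assigns GO more conservatively than the barley one did. InterProScan alone, for example, could easily give 38% for biological process. Check too that the barley figure means biological process rather than any GO term, and that it isn't restricted to high-confidence genes.

The quickest test is to run the published barley proteins through your workflow, and a random 2,000 will do. If they drop to about 40%, the difference is the method. If they stay near 60%, look at your gene models or your particular run.

- The workflow may be restrictive or outdated. Read its configuration for database dates, evidence filters and taxonomic scope, and count annotated proteins after each step. The usual fix is to merge current InterProScan results, with --goterms, and eggNOG-mapper results, scoped to Viridiplantae and including electronic evidence.
- BRAKER may have inflated the denominator with transposon genes and fragments, which is common in a genome as repetitive as oat. Count one protein per gene and compare with roughly 80,000 to 120,000 genes for hexaploid oat. If the unannotated models are mostly short, single-exon and unexpressed, filter on expression, homology and repeat overlap. If masking was poor, softmask with an oat repeat library and rerun BRAKER with RNA-seq and protein evidence.
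- Results may have been lost silently. Failed batches or mismatched IDs in a merge need not raise an error, so look for whole chromosomes or blocks of IDs without hits, then rerun or rejoin those.

Your 97% genome BUSCO shows that the assembly contains the conserved genes, but says little about the predictions. Run BUSCO in protein mode with the Poales set, and revisit gene prediction if it scores more than a few points lower.

If the models are sound and both species score similarly under one method, your annotation is fine. Report that matched comparison, and add PANNZER2 if you need more coverage.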